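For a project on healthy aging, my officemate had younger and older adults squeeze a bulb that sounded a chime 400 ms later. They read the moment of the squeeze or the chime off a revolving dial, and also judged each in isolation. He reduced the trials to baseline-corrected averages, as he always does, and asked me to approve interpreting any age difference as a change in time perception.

I would hold off. Answering about the wrong event on one trial in twenty pulls both averages about 20 ms inward here, so groups could differ through confusion alone. He should fit each adult's untrimmed responses with (1 − p) times the requested event's density plus p times the other's, fixing both normal densities from baselines on a common time axis. He should then compare AIC with a null model (p = 0) and causal-inference models of perceptual integration, planning beforehand to show the age contrast with and without those whom the mixture fits best.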